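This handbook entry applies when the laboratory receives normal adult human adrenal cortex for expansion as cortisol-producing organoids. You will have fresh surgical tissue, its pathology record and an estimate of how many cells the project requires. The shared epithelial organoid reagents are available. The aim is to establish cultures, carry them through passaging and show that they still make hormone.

The important detail is that these are adult adrenocortical cells, which proliferate little and form organoids by self-assembly. Keep them floating without matrix. In the Matrigel domes used for epithelia, they grow adherently and most are lost during passage, probably because gel impedes aggregation.

1. Treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature and rinse twice with PBS. This discourages attachment.
2. Release cells from minced tissue using 1,000 U/mL collagenase I at 37°C for 30 minutes. Quench with 10% serum and remove undigested pieces with a 70 µm strainer.
3. Supplement advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, N-acetylcysteine (1.25 mM), nicotinamide (10 mM), A83-01 (500 nM), Y-27632 (5 µM) and R-spondin1 (500 ng/mL). Include WNT3A (200 ng/mL) and EGF (50 ng/mL) for initial growth. Add FGF2, FGF7 and FGF10 (50, 25 and 100 ng/mL) for structural integrity.
4. Dispense roughly 30,000 cells per well in medium alone, so they can reach one another.
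5. Renew the medium every three days without aspirating the aggregates. Floating organoids should form in the first week, and spreading cells suggest faulty coating.
6. Record cells recovered divided by cells seeded at every passage, because each donor needs its own splitting schedule.
7. Collect material by passage three, since expansion declines afterwards even when appearance holds. Larger projects need more starting wells.
8. Verify identity and function. Cells should be lipid-rich and mostly positive for NR5A1 and CYP11B1, with few positive for SULT2A1 and almost none for CHGA. ACTH should increase cortisol release.

These mainly fasciculata-like cultures lack zonation and medulla, and are untested for aldosterone disorders. The evidence is narrow and may not apply to fetal, animal or pluripotent-derived cells. Before adopting any matrix, check its recovery after passaging against suspension using a spare aliquot.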